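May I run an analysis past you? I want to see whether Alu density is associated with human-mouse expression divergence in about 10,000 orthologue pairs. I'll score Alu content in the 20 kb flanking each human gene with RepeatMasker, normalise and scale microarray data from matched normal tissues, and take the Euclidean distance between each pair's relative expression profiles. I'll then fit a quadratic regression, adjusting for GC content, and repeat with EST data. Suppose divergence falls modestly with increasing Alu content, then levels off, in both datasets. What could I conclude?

The comparison assumes that a given Euclidean distance means the same amount of divergence in Alu-rich and Alu-poor genes. Those groups differ in another respect, however. Alu-rich regions tend to contain broadly and highly expressed housekeeping genes, whereas tissue-specific genes tend to have fewer Alus nearby. Adjusting for GC content removes only part of that association.

This matters because the distance between relative profiles depends on their shape. A gene expressed evenly across twenty tissues has a value of 0.05 in each, and doubling its expression in one tissue moves the profile by about 0.04. For a gene split equally between two tissues, the same doubling moves it by about 0.24. Even two unrelated housekeeping genes will appear close, simply because both profiles are flat. With a roughly fivefold difference in sensitivity available, a moderate shift in breadth across the Alu range could produce the whole of a modest decline. The plateau could follow as profiles approach uniformity and distances reach the noise floor.

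Measurement error also fails to cancel, since independent errors in the two species add to the distance. Weakly expressed genes have noisier profiles, particularly when they are represented by only a few ESTs. Agreement between arrays and ESTs argues against a probe artefact, but both analyses share the same metric and the same links between Alu content, breadth and abundance, so both would be expected to show this bias.

The result would establish that Alu-rich genes have smaller profile distances, most likely because they are more broadly and highly expressed. It would not show that Alus constrain expression evolution, or that divergence is lower among otherwise comparable genes. The regression should be repeated with flexible adjustment for tissue specificity and expression level, and each distance compared with those of non-orthologous pairs matched on both. The trend will probably shrink substantially, and only what remains would support a separate association with Alu content.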